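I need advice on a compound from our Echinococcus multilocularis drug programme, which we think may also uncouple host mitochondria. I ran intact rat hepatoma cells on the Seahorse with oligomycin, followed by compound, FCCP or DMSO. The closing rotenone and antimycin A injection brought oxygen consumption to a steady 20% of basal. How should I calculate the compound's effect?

Use the standard correction. It becomes misleading when cells respond to uncouplers but not to rotenone and antimycin A, as reported for the parasite's intact germinal layer cells. Yours are mammalian cells that reached a clear, low plateau, so that concern does not apply.

Subtract each well's final plateau from its earlier readings. Then compare the compound's rise above the oligomycin rate with those for DMSO and FCCP, across at least three independent experiments. Report the concentrations, and confirm uncoupling by checking for loss of membrane potential with TMRE.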